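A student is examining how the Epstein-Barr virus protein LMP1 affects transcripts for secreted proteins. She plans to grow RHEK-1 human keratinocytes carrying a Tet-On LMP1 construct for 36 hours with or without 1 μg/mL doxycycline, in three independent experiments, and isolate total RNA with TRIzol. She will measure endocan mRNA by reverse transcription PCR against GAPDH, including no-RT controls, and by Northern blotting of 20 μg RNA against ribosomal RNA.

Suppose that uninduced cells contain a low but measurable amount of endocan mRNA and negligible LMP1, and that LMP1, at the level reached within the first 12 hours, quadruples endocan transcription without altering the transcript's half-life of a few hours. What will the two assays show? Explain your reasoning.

Both assays will show more endocan mRNA in the induced cells, by about fourfold. The Northern blot will have a faint band without doxycycline and a band of the same size, roughly four times as intense relative to ribosomal RNA, with it. RT-PCR will show a similar increase relative to GAPDH when read in the exponential phase, and the no-RT controls should be blank.

The steady-state amount of a transcript equals its rate of synthesis divided by its decay constant. Quadrupling synthesis while leaving decay unchanged therefore quadruples the amount. The half-life sets how quickly the new level is reached, with the remaining gap halving in each half-life. Transcription is at its higher rate by 12 hours, leaving at least 24 hours before harvest. Taking four hours as an illustrative half-life, that is six half-lives, so the rise is about 98% complete.

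Only the induced cells receive doxycycline, so could the drug itself account for the difference? It would have to shift endocan severalfold relative to both reference RNAs to rival LMP1. Doxycycline can affect mitochondrial translation and metabolism, but 1 μg/mL is a routine inducing dose, and its effects over 36 hours are generally modest. Nothing here suggests a large, selective action on endocan, and the stated effect of LMP1 is sufficient to produce the rise. The three experiments should agree on an increase of approximately fourfold.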